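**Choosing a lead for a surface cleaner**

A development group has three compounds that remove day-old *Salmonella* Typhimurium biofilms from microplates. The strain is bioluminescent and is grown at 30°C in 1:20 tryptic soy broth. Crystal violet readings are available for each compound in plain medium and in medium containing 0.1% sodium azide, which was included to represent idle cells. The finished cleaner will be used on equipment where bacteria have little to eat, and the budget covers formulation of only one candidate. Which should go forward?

The 0.1% azide is a preservative dose, and an established biofilm can stay active in it. Silencing *Salmonella* under these conditions takes about 6% (w/v) for 2 hours. A compound that needs a cellular response could therefore pass the existing test and fail on idle cells. Repeat the comparison before choosing.

First, prepare azide in the assay broth. For 6%, make 0.60 g up to 10 mL. This amount can kill, so weigh it in a fume hood and keep it away from acid.

Next, find the dose, on which everything else depends. Replace the spent medium on established biofilms with 0.5–10% azide, leaving some wells azide-free. Read luminescence every 15 minutes, preferably overnight. Take the lowest concentration and shortest exposure that bring the light to background and hold it there for the length of the assay.

Pretreat fresh biofilms accordingly, then apply each compound and its vehicle, both with and without azide. Inhibition is reversible, so the azide groups must stay at full strength. Incubate for 2 and 4 hours, confirming on a parallel plate that suppression holds with compound present. Wash out the azide before any acidic step, stain with crystal violet, subtract blanks, and calculate:

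Percent remaining = 100 × compound absorbance / matched vehicle absorbance.

Verify that azide alone leaves biomass intact, as expected over 4–6 hours. Dispersal that stops under azide and returns on its removal points to a need for active cells. Dispersal despite confirmed suppression suggests independence from metabolism and marks the better candidate. If neither condition disperses, check viability and test the compound on biofilms never exposed to azide.

The 6% figure rests on limited evidence from one strain and medium, and light is only a proxy for ATP. Add viable counts and a 5.4% sodium chloride control for salt stress. Finally, test the chosen lead on starved biofilms, since chemical arrest may differ from natural dormancy.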